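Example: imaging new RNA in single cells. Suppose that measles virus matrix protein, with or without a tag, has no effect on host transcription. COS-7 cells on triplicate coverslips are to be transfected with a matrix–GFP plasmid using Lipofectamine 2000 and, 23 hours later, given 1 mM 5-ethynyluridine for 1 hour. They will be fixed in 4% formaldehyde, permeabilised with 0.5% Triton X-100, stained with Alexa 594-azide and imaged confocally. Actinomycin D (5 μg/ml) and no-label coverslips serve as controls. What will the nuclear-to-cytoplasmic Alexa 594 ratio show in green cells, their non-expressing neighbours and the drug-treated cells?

Let's start with what ethynyluridine labelling needs. It was developed for mammalian cells that take up the nucleoside, salvage it into UTP and incorporate it mainly into nuclear RNA. COS-7 cells have those properties. In one hour most labelled RNA is still nuclear, so we expect bright nuclei, brighter nucleoli and faint cytoplasm.

Could transfection or GFP itself depress synthesis? Lipofection can stress cells, and COS-7 cells can amplify plasmids carrying an SV40 origin, giving very high expression. But to mimic shutoff, this would have to remove a large share of nuclear labelling specifically in green cells. Their neighbours met the same lipid mixture, and at 23 hours healthy, moderately expressing cells normally transcribe well. We might see a small dip or a few dim, rounded overexpressers, but hardly a population-wide collapse. A GFP-only coverslip would measure any such dip.

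The method also assumes that our marker survives staining. The copper-catalysed click reaction can dim GFP, and we would have trouble if it made many expressing cells look negative. Strong plasmid expression usually leaves enough signal under mild click conditions, and anti-GFP staining can recover it. In any case, misclassifying cells cannot create a difference between two groups that transcribe equally.

So we expect green cells and their non-expressing neighbours to have similar, overlapping ratios, well above one and probably severalfold. Actinomycin D at 5 μg/ml, added before and during the pulse, blocks both nucleolar and nucleoplasmic transcription, so the ratio should fall towards one, with nuclear intensity near that of the no-label coverslips. We should report those intensities too, since a ratio of two near-background values is noisy. The drug-treated cells show that we could detect inhibition, and the green cells should show none.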